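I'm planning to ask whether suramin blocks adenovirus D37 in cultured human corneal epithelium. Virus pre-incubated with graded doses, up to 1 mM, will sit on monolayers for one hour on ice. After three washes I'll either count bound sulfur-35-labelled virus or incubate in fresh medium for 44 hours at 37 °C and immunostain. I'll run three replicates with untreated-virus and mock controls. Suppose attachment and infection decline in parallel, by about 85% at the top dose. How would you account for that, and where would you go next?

The virion meets suramin first, in solution. Its fibre knobs are strongly positively charged and normally engage sialylated glycans, so a drug carrying six sulfonates is well suited to masking them. On ice, the virus can attach but scarcely enter. Washing then removes unbound virus and most drug, leaving the attached particles to infect on warming.

Could 1 mM suramin instead injure the cells? They encounter it for just one cold hour, when endocytosis is arrested and such a charged molecule barely crosses membranes. They then spend 44 hours in fresh medium. To explain the binding result, damage would have to remove most cells or binding sites within that first hour, which is very unlikely. Delayed toxicity cannot explain a loss measured before warming, and the parallel decline leaves little additional effect to explain.

The likeliest account is that suramin blocks attachment, probably by binding the fibre knob, and that infection falls as a consequence. The next step is to compare virus pretreatment with cell pretreatment followed by washing, and with addition after attachment. Surface plasmon resonance with purified knob, together with knob-to-cell binding assays, would test the proposed target. Stratified corneal cultures would then test efficacy and tolerance during prolonged warm exposure.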